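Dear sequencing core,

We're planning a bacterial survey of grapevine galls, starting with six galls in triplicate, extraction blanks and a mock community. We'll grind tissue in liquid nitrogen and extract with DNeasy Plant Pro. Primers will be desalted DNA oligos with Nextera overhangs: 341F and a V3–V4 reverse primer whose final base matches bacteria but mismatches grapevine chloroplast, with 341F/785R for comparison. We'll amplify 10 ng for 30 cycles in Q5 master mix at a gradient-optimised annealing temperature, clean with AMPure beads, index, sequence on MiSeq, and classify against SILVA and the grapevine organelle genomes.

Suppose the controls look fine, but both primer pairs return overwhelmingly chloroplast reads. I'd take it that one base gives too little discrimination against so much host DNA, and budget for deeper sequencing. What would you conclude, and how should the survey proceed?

Before paying for more reads, let's trace how both primer pairs could return chloroplast while the controls pass. Reagent contamination would show in the blanks, and general amplification failure would show in the mock. Misclassification is unlikely with the grapevine organelle genomes included. Host excess is plausible, since galls may hold few bacteria, but a working terminal mismatch should usually give some enrichment over 341F/785R. A bacterial mock contains no chloroplast, so it cannot tell us whether discrimination ever occurred.

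Now we follow the selective primer onto a chloroplast template. Its final base is unpaired, which is supposed to stall extension. However, Q5 has a proofreading exonuclease that removes mismatched 3′ bases, and ordinary desalted oligos have no protection against it. The enzyme can trim away the discriminating base and extend normally, after which chloroplast amplifies along with the bacteria, although results on this differ between labs. Optimising the annealing temperature will hardly help, because a terminal mismatch barely changes duplex stability.

We therefore could not conclude that one base discriminates too weakly, since that base may have been removed before it could act. Deeper sequencing would mostly buy more chloroplast: at an illustrative 99 percent host, we would need a million reads for ten thousand bacterial ones. Mitochondrial reads might become prominent once chloroplast is suppressed, but your classification will reveal that, and they do not explain this outcome.

My reading is that primer editing by Q5 is the leading risk, and I am quite confident of the mechanism, though less sure how much enrichment preventing it will deliver. We should make one change and take one precaution. Order the selective primer with phosphorothioate bonds at its last three 3′ linkages, keeping Q5. Then, before the full survey, compare protected and unprotected versions in a shallow run on two gall extracts and the mock. If chloroplast falls and the mock profile holds, proceed with the protected primer at normal depth.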